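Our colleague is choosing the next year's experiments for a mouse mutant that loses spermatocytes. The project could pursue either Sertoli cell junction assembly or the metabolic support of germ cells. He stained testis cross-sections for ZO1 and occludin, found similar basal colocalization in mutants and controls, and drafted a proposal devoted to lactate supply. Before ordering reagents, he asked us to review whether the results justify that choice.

Most people would first strengthen the comparison with more sections and a colocalization coefficient. That would not justify dropping the junction hypothesis. Sections pass across a lattice lying parallel to the tubule wall, and disconnected remnants can still contain both proteins at the normal height. He could spend a year on metabolism while overlooking a severe structural defect.

Before choosing, he should inspect the lattice face-on in whole mounts, with controls in the same batch.

He should decapsulate a fresh testis, loosen its tubules in PBS and give them 5 minutes in 1 mg/ml collagenase at room temperature. Fixation takes 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂. Permeabilization takes 25 minutes in PBS containing 0.25% Triton X-100 and 0.05% Tween 20. Each of these treatments is followed by washing.

After 1–2 hours of blocking in PBS containing 5% BSA, 10% fetal bovine serum and 0.1% Tween 20, the tubules go into ZO1 and WT1 antibodies overnight at 4°C. They are washed, given secondaries for 1–2 hours, washed again and mounted.

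He should then make maximum-intensity projections of confocal stacks spanning the junctional layer, omitting the far wall so that it cannot mask gaps. Several regions per animal are needed to cover stage variation. Controls must display linked borders around the WT1-positive cells, or the preparation is suspect.

If mutant borders are fragmented, junctions stay in the proposal. Germ cell loss may itself affect the pattern, so examining younger animals would help establish which comes first.

If the borders are continuous, gross fragmentation is unlikely, although sensitivity to milder faults is unknown. Before setting junctions aside, he should stain sections of the other testis for claudin-11, claudin-3 and JAM1, examine membrane contacts by electron microscopy, and test sealing with interstitial sulfo-NHS-LC-biotin in separate testes. The reagent order should wait.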